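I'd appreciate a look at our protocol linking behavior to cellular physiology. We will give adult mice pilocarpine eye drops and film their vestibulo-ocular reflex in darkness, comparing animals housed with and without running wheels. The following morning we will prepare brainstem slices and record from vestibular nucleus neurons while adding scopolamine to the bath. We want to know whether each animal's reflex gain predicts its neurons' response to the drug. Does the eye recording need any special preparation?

A quick reading that paired scopolamine with pupil tracking would wrongly conclude that you need different eye drops. That concern applies when scopolamine is circulating in the mouse during the recording. In that setting, pilocarpine alone appears not to keep the pupil small enough in darkness, though this is known only informally, and the default is to add brimonidine 0.2%/timolol 0.5% for all groups.

Your scopolamine goes into a slice bath the day after tracking ends. It never reaches the iris and cannot affect video you have already collected. Extra drops would add drugs whose effect on gain is still an open question, with no problem for them to solve.

Give both housing groups your normal pilocarpine dose at a fixed interval before recording. Calibrate as usual, confirm that the pupil stays trackable, and calculate gain for each mouse. Then relate those gains to the slice responses, remembering that neurons from one mouse are not independent animals. Go ahead with pilocarpine alone, as you planned.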